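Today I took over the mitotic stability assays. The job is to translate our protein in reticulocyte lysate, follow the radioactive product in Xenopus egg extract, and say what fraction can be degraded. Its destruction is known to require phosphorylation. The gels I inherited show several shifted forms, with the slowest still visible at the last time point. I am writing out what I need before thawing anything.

My substrate meets kinases before the clock starts, since the lysate has its own. If moderate phosphorylation triggers destruction and heavier phosphorylation protects, that early exposure lets extra molecules escape. Direct addition would make me underestimate the degradable fraction, so I need a dephosphorylated portion for comparison.

1. During translation, I will equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. I will divide the reaction, leaving one portion untreated and incubating another with alkaline phosphatase on agarose for 30 minutes at 37°C. I need enough beads to collapse the protein to its fastest band. Soluble phosphatase would disturb the extract. A third portion gets plain beads to control for warming and adsorption.
3. I will spin each through a column to remove beads and free methionine. Lysate kinases pass through, so lysate content must stay equal.
4. I will mix 2 µL of each, at similar radioactivity, with 18 µL of the same extract at 25°C, taking 2 µL samples from zero through an hour. Interphase and proteasome-inhibited reactions are my controls.
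5. I will run the inputs together and check the shifts by treating immunoprecipitated protein with lambda phosphatase.
6. I will divide the sum of all forms by the sum at time zero, comparing endpoints as well as rates.

Delayed arrival at the top band and more complete loss after treatment would show the bias. It rests on one muscle transcription factor, so if my preparations match, I can omit the treatment.

To test protection, I can generate the top band in extract with 1 µM microcystin and dilute tenfold into fresh extract with or without inhibitor. A reversibly protected form should persist with it, but shift down and disappear without it. Throughout, I will keep one lysate lot, standardize calcium and EGTA, and replicate across extracts.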